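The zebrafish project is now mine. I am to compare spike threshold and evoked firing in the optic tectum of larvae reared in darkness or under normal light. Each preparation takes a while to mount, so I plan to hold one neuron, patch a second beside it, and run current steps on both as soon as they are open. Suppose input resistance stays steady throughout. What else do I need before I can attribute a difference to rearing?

I need to think about what the second pipette does to the first cell. In dense rat cortical cultures, pressurized approach and indentation mechanically trigger a calcium plateau that reaches about a third of neighbors and briefly lowers their threshold by around 2 mV. Input resistance shows no clear change, so a steady value cannot reassure me. Intact brains are untested, and I should treat the effect as possible here.

Waiting restores roughly baseline excitability in those cultures. Ten minutes is expensive in a larva, though, so I will use my first preparations to set the delay. I will measure threshold and evoked firing in a settled cell, watch its voltage while I approach and seal a neighbor, and measure again at 1-2, 5 and 10 minutes. Cells that slowly depolarize during the approach are the ones to follow, since averaging in unaffected cells would dilute any shift.

I will seal with weak suction and drop cells with membrane injury or premature break-in. Both rearing groups will get the same delay after the latest seal: the recovery time of the depolarizing cells, or 10 minutes if I find none.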